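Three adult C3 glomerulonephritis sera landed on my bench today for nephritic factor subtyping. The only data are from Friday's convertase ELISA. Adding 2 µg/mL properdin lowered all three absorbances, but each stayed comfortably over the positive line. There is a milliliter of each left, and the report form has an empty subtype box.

I'm tempted to write "independent," but an antibody that properdin keeps from working in serum can still bind at this subphysiological dose. Nor can I write "inhibited" because of the drop, as both kinds lose signal. For now, the box says "undetermined."

What I need is stabilization with and without working properdin. I'll add an equal volume of normal serum, build convertases on rabbit red cells with C5 blocked, and develop lysis afterward. One arm gets Salp20 at 6.25 µg/mL of undiluted serum to block properdin. I'll score once controls reach background, near 50 and 60 minutes in that arm and 30 and 40 in the other. Positive means a lysis ratio to matching pooled serum above the healthy mean plus three standard deviations.

Only activity in both arms earns "independent." Activity solely with Salp20 means inhibited, and solely without it means dependent. I'll confirm using purified immunoglobulin in depleted and normal serum, then titrate properdin in the ELISA beside typed references, expecting inhibited antibodies to lose binding sooner.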